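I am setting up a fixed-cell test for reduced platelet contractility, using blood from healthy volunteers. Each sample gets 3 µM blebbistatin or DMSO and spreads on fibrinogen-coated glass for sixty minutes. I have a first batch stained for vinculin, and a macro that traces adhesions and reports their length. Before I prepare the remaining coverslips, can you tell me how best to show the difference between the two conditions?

At 3 µM, adhesions keep nearly their usual length, so your macro will miss most of the effect. What loosens is the packing inside adhesions and bundles. Acquire vinculin STORM data and run DBSCAN within adhesions, starting at 17 nm and 15 points. Look for increased cluster area and reduced density, meaning localisations divided by cluster area. Add STED to detect dimmer myosin IIA clusters and lower background-subtracted integrated phalloidin intensity per bundle width. Keep staining and acquisition identical within each volunteer. Pilot this first, since the supporting evidence is limited.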